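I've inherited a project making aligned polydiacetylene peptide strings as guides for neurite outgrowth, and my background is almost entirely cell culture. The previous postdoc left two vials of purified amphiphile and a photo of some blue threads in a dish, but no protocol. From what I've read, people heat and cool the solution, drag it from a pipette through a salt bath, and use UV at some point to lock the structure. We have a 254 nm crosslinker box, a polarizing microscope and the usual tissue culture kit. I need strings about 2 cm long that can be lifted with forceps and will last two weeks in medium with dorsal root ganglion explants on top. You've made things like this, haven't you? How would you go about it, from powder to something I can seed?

I haven't made them myself, but I'd use the usual sequence of annealing, drawing and then irradiating. First check the peptide's charge in the synthesis records, since this recipe assumes it is anionic. A cationic one needs a phosphate bath instead.

- Dissolve 2 mg in 200 µL sterile water, adding dilute NaOH to reach pH 7 to 7.5. Keep it away from light.
- Heat at 80 °C for 30 minutes and cool over a few hours to form aligned domains. Keep an unheated portion, as some amphiphiles do better without annealing.
- Expel about 5 µL while dragging the tip 2 cm through sterile 20 mM CaCl2 in 150 mM NaCl. Leave for ten minutes.
- Check between crossed polarizers. Aligned strings brighten at 45 degrees and darken parallel to either polarizer.
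- Irradiate at 254 nm, lid off and barely submerged. Try 30 seconds to five minutes, stopping when the blue stops deepening.
- Rinse, anchor the ends to a coverslip with collagen, coat with 10 to 20 µg/mL laminin, and seed in minimal medium until the explants attach.

If strings break on lifting, try 2 wt% and 50 mM calcium. If they stay pale, irradiate drops of stock at pH 6, 7 and 8 and use the bluest, even if it's runny, since a firmer gel can polymerize less well. Avoid calcium-free PBS and EDTA, because calcium still holds the fibers together after UV. Before dissecting, trial spare strings in medium at 37 °C for two weeks. Reddening alone doesn't mean they have failed.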